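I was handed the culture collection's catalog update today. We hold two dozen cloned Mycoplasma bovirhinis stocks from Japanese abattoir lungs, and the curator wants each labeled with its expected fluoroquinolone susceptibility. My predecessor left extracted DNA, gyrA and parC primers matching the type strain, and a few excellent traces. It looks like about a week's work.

Before trusting those traces, I need to ask what the primers leave out. Japanese isolates usually carry parC′ too, and this divergent homolog is often the only place with a Ser80 substitution. I could mislabel stocks from flawless wild-type parC reads.

I'll add specific parC′ primers and sequence all three genes separately for every stock. Altered GyrA Ser83 plus altered Ser80 in either homolog earns "predicted low susceptibility." "Higher" requires every ParC homolog present to be wild type. Since parC′ lacks functional testing, I'll check some of each by agar dilution.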